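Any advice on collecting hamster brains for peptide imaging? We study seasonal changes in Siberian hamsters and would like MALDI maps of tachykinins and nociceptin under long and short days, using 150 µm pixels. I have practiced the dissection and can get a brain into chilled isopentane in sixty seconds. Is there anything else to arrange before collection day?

Borrow a conductive heat stabilizer. Even your quick freeze only suspends peptidases, which probably resume cutting during thaw-mounting, whereas heat disables them for good.

Start treating each unfrozen brain at 95 °C within those sixty seconds, using the structure-preserving setting. Let the cycle finish, then freeze at −80 °C. Many intact peptides gain severalfold, and nociceptin may be invisible otherwise. Minor voids should not trouble 150 µm pixels.

These expectations come from limited rat data, so confirm that heating raises intact peptides and lowers their fragments in your hamsters.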